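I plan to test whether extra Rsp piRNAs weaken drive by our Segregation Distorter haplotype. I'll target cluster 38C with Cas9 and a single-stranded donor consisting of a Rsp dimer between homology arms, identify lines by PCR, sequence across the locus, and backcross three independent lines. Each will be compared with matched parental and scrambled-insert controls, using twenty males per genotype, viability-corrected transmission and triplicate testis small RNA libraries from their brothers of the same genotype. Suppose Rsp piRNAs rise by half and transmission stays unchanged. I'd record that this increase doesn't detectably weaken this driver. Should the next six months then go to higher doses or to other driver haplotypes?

Before spending six months on that null, I need to be sure what the insert delivered. The donor could collapse, concatemerize or land elsewhere, but sequencing across the locus and agreement among three backcrossed lines make those poor explanations. Since 38C is linked to the native Rsp array, backcrossing might retain an altered array, though three lines are unlikely to share such an accident. Could the dimer itself become a target of drive? Sensitivity generally takes far more than two repeats, so I doubt it. Scrambled inserts cover disruption of the cluster, and viability correction covers offspring lost after fertilization.

The transcript evidently becomes piRNAs, and because the brothers share the test genotype, the increase exists with the driver present. My proposed wording therefore holds. The extra piRNAs could still sit mostly in early germ cells, or decay before the stage that matters, and whole-testis libraries can't exclude that. This limits any claim about mechanism, but switching drivers would carry the same uncertainty along.

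What bothers me more is the baseline. If this driver depletes Rsp piRNAs, the added ones may be lost by the same route. Supposing it leaves a fifth of the normal amount, a rise by half brings me to only thirty percent, and unchanged transmission would be unsurprising even if depletion causes drive. I don't know that the gap is so large, but taking a possibly inadequate dose to other haplotypes risks a collection of equally ambiguous nulls.

I'll put the six months into higher doses against this driver. To set the target, I'll first sequence testis small RNAs from males carrying the same parental Rsp chromosome over a nondriving, Rsp-poor homolog, then build inserts aiming to exceed both that level and my present one with the driver present. If transmission still doesn't move, I'll stop escalating.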